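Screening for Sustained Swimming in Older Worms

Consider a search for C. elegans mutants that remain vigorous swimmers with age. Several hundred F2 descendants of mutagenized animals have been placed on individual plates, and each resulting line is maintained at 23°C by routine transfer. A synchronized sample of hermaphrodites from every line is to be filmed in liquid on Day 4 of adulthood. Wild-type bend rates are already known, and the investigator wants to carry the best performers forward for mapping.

The recovery procedure depends on which animals must produce the next generation. When the Day 4 individuals are the only source of a mutation, their depleted self-sperm become a serious obstacle. Such screens call for young males, together with a one-day FUdR pulse at the start of adulthood to improve the yield of the mating.

In this design, every line already has a breeding stock. The filmed animals supply only a measurement and can be discarded, so their fertility has no bearing on recovery. The standard clonal procedure is appropriate.

1. Give each stock and its assay sample the same identifier. This link matters most, because it is the only route from a good score back to the mutation.
2. Keep the stocks fed and free of drugs until scoring is complete.
3. Raise the synchronized samples alongside wild type. Separate adults from their progeny by daily transfer, or use continuous FUdR as in an ordinary aging assay, treating all samples alike.
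4. On Day 4, place the worms in buffer, allow a fixed settling time, and count body bends over a fixed interval.
5. Return to the stocks of high-scoring lines and test fresh cohorts. If FUdR was used, confirm the result without it, since it can influence aging phenotypes.
6. If a line gives mixed results, single young hermaphrodites from its stock and score their descendants to find a subline that breeds true.
7. Test young adults to identify lines that swim faster at every age. Measure lifespan and self-reproductive span to identify those in which aging is generally delayed.
8. Freeze confirmed lines, and set up backcrosses and mapping crosses with young animals from the stocks.

Maintaining separate lines takes more plates than selecting from a pool, but it allows every cross to be made at peak fertility.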